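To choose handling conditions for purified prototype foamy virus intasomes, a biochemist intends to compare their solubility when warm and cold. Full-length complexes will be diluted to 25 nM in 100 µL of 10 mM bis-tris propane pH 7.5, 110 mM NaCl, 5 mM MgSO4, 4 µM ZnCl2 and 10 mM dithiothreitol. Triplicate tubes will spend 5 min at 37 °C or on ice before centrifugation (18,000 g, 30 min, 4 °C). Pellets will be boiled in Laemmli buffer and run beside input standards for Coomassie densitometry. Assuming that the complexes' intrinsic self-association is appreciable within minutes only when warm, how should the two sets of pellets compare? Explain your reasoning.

Centrifugation pellets large aggregates while leaving individual intasomes in solution, so the integrase band in each pellet reports how much aggregated. Each tube holds roughly 0.4 µg of integrase, enough for Coomassie to detect a substantial pelleted fraction. Zinc can precipitate proteins, but this would require appreciable free metal. Here there is only 4 µM, largely bound by the 2,500-fold excess of dithiothreitol, and both sets receive the same amount, so it is not a credible cause of a difference.

The 37 °C pellets should therefore contain clearly more integrase, while the ice pellets should show little above background. Keep the complexes on ice until they are needed.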